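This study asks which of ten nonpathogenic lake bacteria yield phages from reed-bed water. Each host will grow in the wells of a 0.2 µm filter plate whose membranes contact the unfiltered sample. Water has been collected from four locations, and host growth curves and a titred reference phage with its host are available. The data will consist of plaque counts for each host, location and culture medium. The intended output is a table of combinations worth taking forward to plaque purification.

**Condition for a valid result.** Only wells sealed with adhesive PCR film and showing no evident shrinkage may be scored negative. Contact with the sample does not guarantee that a loosely lidded well stays full, and such wells can give reduced broth titres and false negatives in agar. Ventilation is unnecessary for phage entry, and sealing is compatible with enrichment on aerobes. Breathable film will not be used because it could permit both evaporation and drainage.

**Qualification.** Before screening, the assembly will be run over reference phage at 10^6 PFU/mL. We will calculate R = well titre / reservoir titre. Screening will begin once R is near one in host-free wells and well above one in wells containing the reference host.

**Enrichment.** Underdrains will be removed. Each host will be seeded in both broth and 0.5% agar with 1 mM CaCl2, since agar benefits some phages. Fast growers will start near 10^5 CFU/mL, and slow growers will start higher. After volumes are recorded, film will be pressed firmly onto all rims without loading the membranes. Plates will rest on samples in lidded, Parafilm-wrapped trays for 68 hours at 20 °C and 100 rpm.

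**Measurement.** Volumes will be checked again before agar wells are mixed with 100 µL of phage buffer. Enrichments will be transferred to fresh filter plates with intact underdrains, collected at 2,000 × g for 10 minutes, and assayed for plaques.

**Scoring.** Plaques from either medium will qualify a combination for purification. Plaque-free wells that retained their volume will be reported as "not recovered". Shrunken, plaque-free wells will be repeated with a corrected seal.

**Limitations.** Support for the choice of cover is limited to one phage-host pair, and the mechanism is unresolved. Poor growth under film will prompt a further spiked-reservoir check.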